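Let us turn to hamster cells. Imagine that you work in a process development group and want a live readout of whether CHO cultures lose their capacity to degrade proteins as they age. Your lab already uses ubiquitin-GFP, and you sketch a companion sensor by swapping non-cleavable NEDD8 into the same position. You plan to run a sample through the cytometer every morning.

Before ordering that DNA, put an eight-residue spacer between NEDD8 and GFP. Unlike ubiquitin, NEDD8 fused directly in front leaves GFP almost dark in mammalian cells, so your sensor could pile up unseen. The spacer can restore fluorescence and keep turnover quick, but that evidence comes from mouse cells, so test yours. Give them 10 µM MLN7243 for two to three hours to block degradation, then divide the fluorescence gained by the protein gained on a quantitative blot. If that ratio is severalfold below a trusted destabilized GFP's on the same membrane, try another spacer.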